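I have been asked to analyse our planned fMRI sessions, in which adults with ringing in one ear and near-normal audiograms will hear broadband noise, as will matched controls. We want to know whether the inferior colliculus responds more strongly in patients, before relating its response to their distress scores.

One extraction won't settle this. A patient excess found with hand-drawn outlines and voxels picked per condition can lose significance with a template and fixed voxels. The outline probably matters more, so I'll start there, comparing a template with tracings made blind to group while keeping the voxel rule and statistical model unchanged. Then I'll hold the outline and compare per-condition with fixed voxels. Each time I'll compare the group differences by size and confidence interval. I'll build the distress analysis on a firm claim of larger responses only if the excess survives both changes.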